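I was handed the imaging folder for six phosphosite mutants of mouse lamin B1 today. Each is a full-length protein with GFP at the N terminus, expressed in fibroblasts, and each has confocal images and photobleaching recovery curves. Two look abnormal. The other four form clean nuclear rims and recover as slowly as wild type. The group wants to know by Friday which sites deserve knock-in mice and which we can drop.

Dropping a site means believing it does nothing, so could these data have shown otherwise? Every construct retains its CaaX motif and should be farnesylated. That membrane anchor can hold a badly polymerizing lamin at the rim and also keep it from moving. My two reassuring readouts could be wrong for the same reason.

Before cutting anything, I need wild type and all six mutants remade with the CaaX cysteine changed to serine, then run beside the originals in the same fibroblasts at similar expression. I'll score localization at 24 and 48 hours and bleach matching compartments. Each unanchored mutant gets compared with unanchored wild type, since losing the anchor weakens the rim anyway.

Any that now turns cytoplasmic or more mobile stays on the shortlist and gets a sedimentation test as purified protein. The evidence for such masking is slim and comes from fly lamin, but cloning costs far less than mice.

Friday's note will say: "Two candidates. Four unresolved, with no difference detected while farnesylated. Anchoring could conceal a defect."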